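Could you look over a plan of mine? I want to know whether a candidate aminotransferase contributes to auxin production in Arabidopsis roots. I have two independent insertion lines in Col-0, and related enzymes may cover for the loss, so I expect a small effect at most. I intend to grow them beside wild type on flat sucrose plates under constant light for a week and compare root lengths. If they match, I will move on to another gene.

Keep the gene on your list until you have tried different growth conditions. Even wei8-1 (taa1), a known mild auxin biosynthesis mutant, has roughly normal root length on flat plates in light alone. Moving it from darkness to light reveals shorter roots. Making that move on vertical plates with firmer agar leaves it with strongly impaired gravitropism and degenerating meristems, at least partly from auxin shortage, while wild type stays healthy. A weak defect in your lines may show up the same way.

Pour plates containing 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, at pH 6.0. Do not substitute the 6 g/L agar used for flat plates. Stratify the seeds for three days at 4 °C, then sow 20–30 per row on the surface, with Col-0 and wei8-1 beside both insertion lines. Give them two hours of light at room temperature to induce germination.

Now comes the part that matters most. Stand the plates vertically in darkness for three days at 22 °C, then keep them vertical in continuous light for four more.

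Photograph the plates on day seven. For each root, divide the downward distance from base to tip by the root's length. This vertical growth index equals one for straight downward growth. Then stain the tips with propidium iodide, image them, and count the fraction of meristems that have degenerated.

Read the controls first. If wei8-1 does not clearly differ from Col-0, verify its seed stock and repeat the run. If the controls separate and your lines look normal, report that you detected no defect, which leaves room for a deficit milder than that of wei8-1. If both lines are affected, measure auxin or run a rescue test before assigning the enzyme a role, since transport and signaling mutants can look similar.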